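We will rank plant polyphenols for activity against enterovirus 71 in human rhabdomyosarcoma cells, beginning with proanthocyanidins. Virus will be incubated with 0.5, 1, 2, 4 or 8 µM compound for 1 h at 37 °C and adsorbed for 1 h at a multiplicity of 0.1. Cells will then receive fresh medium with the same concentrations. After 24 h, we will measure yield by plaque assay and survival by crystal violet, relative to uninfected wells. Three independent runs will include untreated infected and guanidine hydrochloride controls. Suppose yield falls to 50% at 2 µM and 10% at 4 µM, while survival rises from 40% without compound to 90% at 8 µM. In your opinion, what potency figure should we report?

I picture a rhabdomyosarcoma cell meeting virus that has already spent an hour with proanthocyanidin, then sitting in that compound for another day. Could the cell be making less virus because it is poisoned? Polyphenols can bind membrane proteins and generate peroxide in medium, so that is possible. But to explain a tenfold yield loss at 4 µM, the injury would have to be severe, and it should be worse at 8 µM. Instead, 90% of the monolayer remains at 8 µM despite infection. Crystal violet can miss metabolic slowing, but cells that stay attached and nearly match uninfected wells are much more likely protected than poisoned.

Following the virion next, I see it carried into the plaque assay with some compound. Could that suppress plaques? Titration will typically dilute it a thousandfold or more, to low nanomolar levels, far below the active range.

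I would report an EC50 of about 2 µM for virus yield reduction, with an EC90 of about 4 µM, refined by fitting the three runs. I would specify the cell line, multiplicity of 0.1, 24 h endpoint, and virus pretreatment plus continuous exposure, and give the survival rescue as supporting evidence. A selectivity index would need a separate toxicity curve in uninfected cells.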